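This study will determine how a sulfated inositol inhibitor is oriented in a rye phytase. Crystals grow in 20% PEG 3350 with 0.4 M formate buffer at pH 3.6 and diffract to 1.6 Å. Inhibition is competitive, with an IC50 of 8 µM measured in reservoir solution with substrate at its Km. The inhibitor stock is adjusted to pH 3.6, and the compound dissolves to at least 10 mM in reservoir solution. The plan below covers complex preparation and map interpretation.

We will soak crystals directly in mother liquor supplemented with 5 mM inhibitor. A separate soaking pH becomes necessary when crystals grow where a charged analogue binds weakly, which an assay at another pH can conceal. Here, potency was measured in the growth solution itself and is already high, so no pH survey or shift is needed.

The competitive relation Ki = IC50/(1 + [S]/Km) gives 4 µM. At 5 mM ligand, the estimated occupancy, [L]/([L] + Ki), exceeds 99%. Lattice contacts could reduce this, so the maps will decide whether a ligand is modeled.

Soaks will initially last 20 minutes. The cryoprotectant will contain glycerol and retain the same buffer, pH and inhibitor concentration. We will collect an unsoaked dataset as a reference, and shorten the soak if diffraction declines.

We will accept the complex when omit density covers the ring and its substituents, and use the axial group to assign orientation. A solitary tetrahedral peak will be treated as probable free sulfate or phosphate.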